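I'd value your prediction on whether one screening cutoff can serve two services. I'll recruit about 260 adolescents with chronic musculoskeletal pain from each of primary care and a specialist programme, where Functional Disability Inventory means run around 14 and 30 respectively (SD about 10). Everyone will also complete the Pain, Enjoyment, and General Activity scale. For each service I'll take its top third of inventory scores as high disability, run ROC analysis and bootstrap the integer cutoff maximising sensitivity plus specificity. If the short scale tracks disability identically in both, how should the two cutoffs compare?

The main difficulty is that your reference standard changes between services. Assuming roughly normal scores, the top third begins about 0.43 SD above the mean, which is around 18 in primary care and 34 in the specialist programme. An adolescent scoring 25 would have high disability in one and low disability in the other. Using the same percentile equalises prevalence, but leaves a 16-point gap in severity. That is far more consequential than choosing thirds over quarters, and bootstrapping will simply reproduce it.

Could integer rounding or a weak correlation hide the gap? Assuming a short-scale SD of about 2 and a correlation of 0.6–0.7, 16 inventory points correspond to roughly 2 points on its 0–10 scale, which should survive rounding at your sample size.

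So expect the specialist cutoff to be higher by roughly 2 points, even with identical tracking and perhaps similar areas under the curve. That would not show that the services need different cutoffs. Define high disability with one fixed inventory threshold, such as 30 or above, and compare each candidate cutoff's sensitivity and specificity across services. Primary care will supply only roughly 15–25 such cases, and case mix can still shift the optima, so also model disability against short-scale score and test whether service adds anything.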